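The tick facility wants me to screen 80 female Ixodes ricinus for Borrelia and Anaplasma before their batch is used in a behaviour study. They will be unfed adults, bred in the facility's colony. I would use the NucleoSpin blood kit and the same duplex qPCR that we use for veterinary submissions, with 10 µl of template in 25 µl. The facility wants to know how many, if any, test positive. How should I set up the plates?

The template volume makes me pause, because with this kit and assay, 10 µl of extract from females removed from dogs and cats can block detection outright. That includes flat ticks, so appearance alone wouldn't reassure me. Results differ from lab to lab, and for a veterinary batch I would spike our own negatives, count failures for each target, and repeat the negatives at 2 µl if that cleared them.

These females, though, are colony-bred and unfed, and I'm using the same kit and assay. For exactly that material, 10 µl works. I don't need to know what the inhibitor is to rely on that.

Cutting the volume would actually make this screen worse. At 2 µl, each well would receive a fifth as much DNA, and a light infection is just what the facility would hate to miss. A second round on all the negatives would use up plates for no good reason.

I'll run duplicates at 10 µl with our normal extraction blanks and positive and no-template controls, and report the counts as they read.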